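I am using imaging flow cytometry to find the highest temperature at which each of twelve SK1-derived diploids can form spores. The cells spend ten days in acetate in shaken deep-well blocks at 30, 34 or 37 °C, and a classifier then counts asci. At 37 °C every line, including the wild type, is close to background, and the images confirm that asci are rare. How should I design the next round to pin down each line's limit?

A collapse across all lines can arise because liquid culture stops supporting sporulation at temperatures the same cells tolerate on agar. Wild-type SK1 should mostly form asci on plates at 37 °C, so finer temperature steps in blocks would locate only the limit for that procedure.

Repeat all three temperatures on solid medium containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. For each line, raise three colonies overnight in separate 5 mL YPD cultures at 30 °C. Spin gently for two minutes, resuspend in 450 µL sterile water, and plate 150 µL per temperature. After ten days, scrape a quarter lawn into 1 mL water, leave the asci undigested, and image within three days.

Report asci over asci plus unsporulated cells, with four-spored asci listed separately. Check the classifier against two manual counts of at least 200 cells.

Agar will not rescue every genotype, and its advantage is established for few strains. Keep a parallel block, and state the culture method beside every limit you report.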